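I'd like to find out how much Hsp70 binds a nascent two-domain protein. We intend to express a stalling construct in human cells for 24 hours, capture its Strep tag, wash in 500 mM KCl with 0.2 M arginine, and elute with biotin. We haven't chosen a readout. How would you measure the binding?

Your eluate will contain a large assembly, of which only a small piece interests you. Any bulk readout will lump passengers on the rest together with true partners of that piece. People measuring phage entry know the problem: lysing the cells counts phage clinging outside along with those within.

Here the extra surface is the ribosome, so a simple blot could report chain binding where there is none. Unlike surface phage, this background is probably created by the washing. Your buffer can dislodge the 40S subunit, and Hsp70 at around 0.2 per ribosome appears, on limited evidence, to bind exposed eL24.

Use mass spectrometry, and locate Hsp70 before treating its abundance as a minimum. Normalize to the large-subunit mean, check small-subunit recovery, and compare several chain lengths. Exchange into HEPES with 100 mM KCl, magnesium and no arginine, then crosslink with 1 mM DSBU for an hour at 25 °C. Search against ribosomal proteins, associated factors and your chain. Attribute Hsp70 to the chain only if it links there directly and its occupancy changes with length.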